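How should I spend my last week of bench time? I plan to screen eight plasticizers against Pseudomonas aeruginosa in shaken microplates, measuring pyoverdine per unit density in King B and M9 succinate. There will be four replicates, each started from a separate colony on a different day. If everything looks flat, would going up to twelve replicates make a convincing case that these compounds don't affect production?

Best answer. People will ask whether your replicates are truly biological, but separate colonies and days cover that. They still all depend on one experimental format, and adding repeats shrinks random error while leaving a shared error intact. Fly geneticists can get the same sickness from two ways of disrupting a dispensable gene, possibly because that readout lumps different artifacts together. Counting more sick flies wouldn't reveal it.

Your common dependency is the well, which probably limits oxygen and keeps control production low enough to mask inhibition. Twelve replicates could just put narrower error bars on a misleading negative.

Spend the week on flasks. Although the evidence is limited to one strain, plasticizers that appear inactive in both those media in plates can cut flask production by a quarter or much more. Grow 5 mL in 50 mL Erlenmeyers at about 180 rpm, using one medium and each compound's highest screened dose that leaves growth normal. Eight compounds plus a solvent control, on three days, makes 27 flasks. Run a matched plate each day, and claim no substantial effect only if both formats exclude one.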